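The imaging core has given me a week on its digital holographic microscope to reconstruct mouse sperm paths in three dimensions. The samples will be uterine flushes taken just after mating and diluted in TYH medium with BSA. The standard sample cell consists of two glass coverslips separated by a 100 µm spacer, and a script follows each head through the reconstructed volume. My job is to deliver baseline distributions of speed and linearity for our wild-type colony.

Tracking in depth still leaves my sperm between two glass walls. Ejaculated mouse sperm readily attach there by the head, BSA notwithstanding. My script would read their wobbling as slow, crooked swimming, while selecting only cells in midwater could favor an unusual subset.

Both walls therefore need a coating. I'll dip warm, clean coverslips into molten 0.5–1% agarose in water, let them drain and dry, and mount them with the films inside. Before loading, I'll rehydrate with 37°C medium and drain it off.

I can't assume this works. The first session goes to one fresh flush, shared between coated and untreated sample cells, with motile sperm scored as free, briefly tethered or permanently tethered. My target is roughly 10% tethered or fewer, with tails as active as before. I'll also check that the film doesn't degrade the holograms. Persistent tethering means looking for bare patches or trying poly-HEMA.

Once it passes, I'll image at a constant short delay after mating and collection, build the distributions from paths with no attachment, and list each male's tethered fraction.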